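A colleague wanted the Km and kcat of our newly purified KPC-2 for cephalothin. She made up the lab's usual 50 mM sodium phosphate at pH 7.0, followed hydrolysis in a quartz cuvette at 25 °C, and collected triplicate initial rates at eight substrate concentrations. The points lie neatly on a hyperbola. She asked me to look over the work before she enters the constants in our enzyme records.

Most people would check the residuals and accept the fit. However, phosphate competitively inhibits KPC-2, with a Ki near 7 mM, and competition leaves the curve hyperbolic. Since Km,app = Km × (1 + [phosphate]/Ki), her Km could be about eightfold too high, although kcat should be little affected. She should repeat the curves in 10 mM HEPES with 150 mM NaCl at pH 7.0. To test for interference, she can vary the buffer from 10 to 100 mM, equalizing ionic strength with NaCl. A climbing Km with steady kcat reveals competition.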